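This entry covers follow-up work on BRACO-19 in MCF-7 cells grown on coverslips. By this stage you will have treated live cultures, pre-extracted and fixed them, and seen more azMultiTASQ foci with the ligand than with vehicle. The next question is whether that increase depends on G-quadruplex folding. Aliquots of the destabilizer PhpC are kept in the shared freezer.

Most people first add PhpC to the ligand and look for fewer foci than with ligand alone. That can miss real suppression, because PhpC by itself can multiply counts under this protocol, about one and a half times in nuclei and four to five times in cytoplasm. Steps 1 and 5 deal with this and matter most.

1. Set up vehicle (V), BRACO-19 (L), PhpC (P) and PhpC plus BRACO-19 (PL) every time, so that each ligand treatment has a matching background.
2. Pretreat with 20 µM PhpC for one hour, then add the lowest reliably effective, subtoxic ligand dose for four hours. A weak binder like PhpC is easily overwhelmed.
3. Pre-extract, fix, stain for one hour with 20 µM azMultiTASQ, and attach the dye by click chemistry. Keep this procedure constant, because PhpC can lower the signal in other protocols.
4. Score nuclei, minus nucleoli, apart from cytoplasm, because their baselines shift unequally. Keep thresholds fixed within an experiment, and trace cells manually when dim cytoplasm defeats segmentation.
5. Compute R = (PL/P)/(L/V) from each independent experiment's means, and test log R against zero. When L/V is well above one, an R under one indicates that the ligand does less in PhpC-treated cells. A nonsignificant PL versus P comparison is insufficient, as noise can cause that too.
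6. Record P/V, confirm that PL − P is below L − V, and inspect dense cells for merged spots. Either a raised baseline or a counting ceiling can lower R without any suppression.
7. Repeat the layout with γH2AX, because the foci evidence is preliminary and PhpC alone should leave this damage marker steady. Expect only partial suppression. The ligand dose may need raising, to around 10 µM if you use pyridostatin as a reference.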